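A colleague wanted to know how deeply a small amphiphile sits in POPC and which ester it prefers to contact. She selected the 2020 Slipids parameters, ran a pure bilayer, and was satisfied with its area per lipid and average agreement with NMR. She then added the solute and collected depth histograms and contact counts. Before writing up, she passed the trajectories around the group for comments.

Review: The validation does not yet cover the groups used to define depth. The update gains accuracy in the headgroup and glycerol, but makes the sn-1 order error roughly four times larger and places the esters level with each other. Area is insensitive to this, and gains and losses nearly cancel in an overall order score.

She should add a solute-free run with the original parameters and matching settings, then examine both runs in two ways.

First, she should compute S = ⟨3cos²θ − 1⟩/2 per hydrogen, with θ measured between the C–H bond and the membrane normal. Absolute errors against NMR should be averaged separately for headgroup plus glycerol, sn-1 and sn-2. Differences above 0.02 within the sn-1 C2 or C3 pair signal artificial splitting.

Second, she should confirm that the sn-1 ester lies deeper by more than the block-averaged uncertainty.

The original will probably do better, although its glycerol contacts remain doubtful. Effects on solutes are untested, so any claimed ester preference needs repeating with both versions.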